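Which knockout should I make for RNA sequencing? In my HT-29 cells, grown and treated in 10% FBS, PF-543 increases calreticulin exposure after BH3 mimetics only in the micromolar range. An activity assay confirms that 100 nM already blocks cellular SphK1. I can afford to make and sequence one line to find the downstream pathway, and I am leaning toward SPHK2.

Hold off on ordering guides, because those data cannot choose the gene. Your activity assay shows that SphK1 stopped making sphingosine-1-phosphate (S1P), but the FBS kept delivering it. External S1P activates surface receptors and can enter cells, so SphK1 could matter even though blocking it appeared to do nothing.

Move the experiment into 5% delipidated FBS, rinsing the cells a day after plating, and include 5% ordinary FBS for comparison. Retune the BH3 mimetics to give a submaximal response in each. Titrate PF-543 alone and with the mimetics for 20–24 hours, then express each combination signal as a multiple of its own medium's mimetics-only signal.

If 100 nM now enhances calreticulin, SPHK1 is the better choice. If you still need micromolar drug with SphK1 demonstrably blocked, SPHK2 becomes reasonable, although an off-target effect is possible. Use delipidated serum for the knockout experiments too, since serum could also conceal a genetic effect.

Support for this explanation is thin, and delipidation changes more than S1P. Measure S1P in your usual medium and add that much back, bound to albumin. The low-dose effect should fade if S1P was hiding it.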